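A target can seem absent or unresponsive when its surroundings keep a reagent out. Arabidopsis plants lacking jasmonate, for example, can stay sterile when sprayed with the active hormone, possibly because closed buds shield the anthers. Finding the compound in whole flowers does not prove that it reached the place that matters.

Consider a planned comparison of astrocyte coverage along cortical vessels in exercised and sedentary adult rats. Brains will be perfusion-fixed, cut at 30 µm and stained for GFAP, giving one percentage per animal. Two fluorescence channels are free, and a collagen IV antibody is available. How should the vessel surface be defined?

One candidate marker lies under a cover, and success on exposed sites cannot vouch for covered ones. Collagen IV sits within astrocyte wrapping as anthers sit within buds, so a generally bright section could conceal local failures.

Whether or not access is the reason, the most heavily GFAP-wrapped rat vessels often stain poorly for collagen IV, even in healthy tissue treated with pepsin. A collagen mask therefore underestimates coverage and could obscure an effect of exercise.

Define the surface with an independent label, and never patch it with GFAP. Try a cold-perfused fluorescent dextran–acrylamide cast, since mouse evidence suggests that tomato lectin labels incompletely and fluorescent gelatin can diminish GFAP-positive area. In pilot rats, require continuous labelling through GFAP-dense stretches and GFAP staining equal to that after ordinary fixation.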